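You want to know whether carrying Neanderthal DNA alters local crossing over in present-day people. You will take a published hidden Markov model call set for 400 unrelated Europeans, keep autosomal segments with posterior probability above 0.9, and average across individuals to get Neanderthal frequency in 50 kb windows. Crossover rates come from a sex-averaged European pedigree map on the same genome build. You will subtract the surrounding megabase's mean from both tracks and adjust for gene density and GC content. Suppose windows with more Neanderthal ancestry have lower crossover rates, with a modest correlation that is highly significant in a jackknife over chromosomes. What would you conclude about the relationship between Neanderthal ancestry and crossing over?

Your two tracks are measured in quite different ways. The pedigree map records crossovers in recent meioses, whereas the ancestry track records segments that a model could recognise with high confidence. So I would first consider whether a Neanderthal segment is equally easy to recognise in windows with high and low crossover rates.

There is good reason to expect that it is not. Where crossing over is rare, introgressed haplotypes stay physically longer and carry more informative variants together. Where it is frequent, they are broken into short pieces that are less likely to reach a posterior of 0.9. Two windows with identical true ancestry can therefore differ in called ancestry, with more appearing in the colder one. That is the direction of your result.

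Subtracting the megabase mean does not remove this, because crossover rates vary sharply within a megabase, at about the scale of the segments themselves. Gene density and GC content do not capture detectability either. The jackknife makes chance or one odd chromosome unlikely, but a calling bias would recur on every chromosome and could be highly significant.

Other explanations fit less well. Selection against Neanderthal alleles should remove more linked ancestry where recombination is low, which predicts the opposite sign. Noise in the pedigree map should mostly weaken the correlation, and the map does not depend on linkage disequilibrium, which introgression could distort. Real suppression in heterozygous carriers is conceivable, but at most loci only a small minority of the map's parents would be carriers, so their effect would be heavily diluted. You also never compare carriers with noncarriers at the same locus.

I would conclude that confidently called Neanderthal ancestry is associated with lower crossover rates, most likely because it is easier to detect there. The one check I would run is to simulate introgression on your pedigree map, with no effect of ancestry on crossing over, and apply the same caller, threshold and adjustments to see whether a similar correlation appears. I am very sure the present result cannot establish an effect on meiosis, and moderately confident that detection explains most of it.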